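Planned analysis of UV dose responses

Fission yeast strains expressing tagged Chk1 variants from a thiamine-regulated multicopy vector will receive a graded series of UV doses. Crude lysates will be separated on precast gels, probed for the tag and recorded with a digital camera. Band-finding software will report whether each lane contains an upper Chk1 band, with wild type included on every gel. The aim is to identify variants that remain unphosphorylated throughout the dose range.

Variants without an upper band will undergo further testing, since weak phosphorylation can be invisible at every dose despite a wild-type shift. For untreated cells and each dose to be called negative, we will immunoprecipitate Chk1 from about 10 mg of lysate protein and probe separately for phospho-S345 and the tag. Reproducible induction, however slight, will be scored positive. An absent signal will be reported as "no detectable S345 phosphorylation" only when recovery matches a responding wild type and the S345A and vector controls lack phospho-signal. All other cases will remain unresolved.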